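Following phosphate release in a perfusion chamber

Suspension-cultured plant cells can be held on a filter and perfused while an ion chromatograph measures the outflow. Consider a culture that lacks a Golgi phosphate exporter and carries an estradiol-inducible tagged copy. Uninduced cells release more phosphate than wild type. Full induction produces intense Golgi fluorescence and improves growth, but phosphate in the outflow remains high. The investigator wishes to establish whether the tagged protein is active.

Comparing zero with full induction may skip the only range in which release is normal. Too little exporter apparently leaves phosphate in the lumen to be secreted. Too much can produce an equal loss, probably through a barely visible pool at the plasma membrane. The chromatograph records both alike, and neither better growth nor predominantly Golgi fluorescence excludes the second route.

Activity must therefore be judged at native expression. Establish at least two knockout lines carrying the fusion under its own promoter, and compare their transcript levels with wild type. Perfuse them alongside wild-type, knockout and fully induced cultures. Over a fixed interval, calculate phosphate released / (phosphate released + phosphate remaining in the cells). A wild-type value shows that the fusion works.

Full induction is a separate test for gain of function. Perform it in wild-type cells against an equally treated empty-vector control, check that nitrate release is unchanged, and seek surface fluorescence in protoplasts carrying a plasma membrane marker. These checks are needed for each protein, since the effect is not universal and its threshold is unknown.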